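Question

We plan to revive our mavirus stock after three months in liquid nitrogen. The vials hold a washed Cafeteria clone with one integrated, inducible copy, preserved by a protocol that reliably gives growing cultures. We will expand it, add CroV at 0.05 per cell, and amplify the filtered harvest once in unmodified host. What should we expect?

Best answer

Most people would worry about the flagellates surviving, but your protocol already covers that.

The subtler issue is expecting activity from frozen material, since cold can wreck delicate assemblies that still look intact. Free mavirus-like particles reportedly lose infectivity this way, leaving a stock that starts no infection.

That failure requires you to depend on particles that went through the freezer. Your vials hold the virophage as chromosomal DNA, and the particles will be assembled only after thawing.

So expect infectious virophage, with the usual low and somewhat erratic first yield. Go ahead, harvest when at least 90% of cells have died, filter twice, and amplify at 0.01 virophage per cell or less.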